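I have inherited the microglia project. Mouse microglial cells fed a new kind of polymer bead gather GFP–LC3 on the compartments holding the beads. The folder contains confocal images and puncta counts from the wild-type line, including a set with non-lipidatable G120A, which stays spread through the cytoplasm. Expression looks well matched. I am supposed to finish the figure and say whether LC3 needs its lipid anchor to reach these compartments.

What else is in those G120A cells? They contain untagged mouse LC3, lipidated as usual and invisible in my images. If the compartments prefer it, the mutant could look diffuse despite being able to bind. Imaging more wells would only repeat that ambiguity. I need both reporters in cells that cannot lipidate any LC3.

I'll get an Atg5 knockout of this line and confirm that it lacks LC3-II even after chloroquine. Each reporter goes separately into each line, followed by vehicle, beads or two hours of starvation. Only the normal reporter in parental cells should answer starvation. I'll score treated minus vehicle puncta within each combination, because p62 aggregates may raise the knockout baseline.

If both reporters reach the compartments in knockouts, the anchor is dispensable. I'd check that with a membrane marker and a blot for endogenous LC3-I retained after saponin. If neither arrives although the compartments form, I can argue for dependence.

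Competition is unproven, and microglia may show no masking. For now, my legend will call the requirement unresolved.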